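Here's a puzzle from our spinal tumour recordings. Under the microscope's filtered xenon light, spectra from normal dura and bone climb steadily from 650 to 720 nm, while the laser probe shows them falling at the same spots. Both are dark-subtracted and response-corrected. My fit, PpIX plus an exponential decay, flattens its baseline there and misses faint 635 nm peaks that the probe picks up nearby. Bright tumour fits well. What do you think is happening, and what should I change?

Most likely, far-red xenon light is leaking through the excitation filter and reflecting off the pale dura and bone. The laser has no such tail, and dark subtraction cannot remove it. Your decaying exponential cannot rise, so it flattens, sits too high around 635 nm and probably swallows faint peaks. Bright tumour simply overwhelms the leak.

Replace the exponential with a straight line, b₀ + b₁(λ − 660)/60, and refit your recordings from 600 to 720 nm. Keep PpIX and any photoproducts non-negative, but let the slope take either sign, because leakage dominates in some pixels and autofluorescence in others. Judge detection against each pixel's fit uncertainty.

To check the cause, record a non-fluorescent white standard, such as clean PTFE, under the same blue light and geometry. The same rise there implicates the illumination. If it persists with the lamp blocked, look for theatre lights or other stray sources. If it appears in neither test, check your response correction, which can magnify a small offset where red sensitivity is poor.

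The line is an approximation, so if normal tissue still leaves structured residuals, add curvature or the measured leak spectrum as a non-negative component. Failing that, fit only about 615 to 655 nm with PpIX and a sloping baseline. Confirm that normal dura stays near zero and the probe-positive spots reappear, though the faintest may remain lost in noise. Adding known PpIX signals to your blank spectra will show how much each fit misses.

If the leak's noise still limits you, add a short-pass filter in the illumination path, rated for the lamp's heat and blocking at OD 4 or better from 600 nm through the near infrared. On a clinical microscope, arrange this with the manufacturer. A filter on the camera side won't help, because the leak overlaps PpIX emission.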